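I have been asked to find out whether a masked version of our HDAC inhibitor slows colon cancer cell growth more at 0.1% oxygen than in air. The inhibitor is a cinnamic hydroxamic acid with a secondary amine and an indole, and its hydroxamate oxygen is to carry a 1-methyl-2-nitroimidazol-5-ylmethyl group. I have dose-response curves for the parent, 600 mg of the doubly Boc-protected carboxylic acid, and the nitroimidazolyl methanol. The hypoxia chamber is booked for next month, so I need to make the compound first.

A hasty plan would put the steps in the wrong order and could leave me nothing to dose. My reflex is to make the O-substituted hydroxylamine through N-hydroxyphthalimide and couple it to the acid, since that guarantees attachment through oxygen. But this particular hydroxylamine is unstable. Its decomposition rate and mechanism are not established, so I cannot count on ice or speed to save it.

I will make the hydroxamic acid first and then alkylate it. With the other nitrogens protected, O-alkylation should go well. My equivalents are starting points.

First, I will activate the acid with 1.5 equivalents of carbonyldiimidazole in dry THF for an hour at room temperature, add 2 equivalents of hydroxylamine hydrochloride, and stir for 18 hours, expecting 50–65%. Meanwhile, I will convert the alcohol to its chloride, treating that as a potent alkylator.

Next comes the key step. I will deprotonate the hydroxamic acid with sodium hydride in dry DMF at −5 °C for 20 minutes, add the chloride, and stir for 18 hours as it warms to room temperature. I expect 70–85%, but experience across scaffolds is thin, so I will pilot with 1.0–1.1 equivalents of each. Sodium hydride in DMF can run away, so batches stay small and unheated.

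LC-MS should show a gain of 139 Da. A gain of 278 Da means dialkylation and calls for less base and chloride. Mass cannot locate the group, so I also need an oxygen-bound methylene by carbon NMR and loss of the ferric chloride color.

Finally, I will remove the Boc groups with trifluoroacetic acid and triisopropylsilane in dichloromethane for about an hour at room temperature and purify by reversed-phase HPLC. That should give 50–60%, or roughly 20–30% overall.

Before dosing, I will check for free inhibitor by HPLC. Traces would act on the aerated cells and shrink the very difference I am measuring.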